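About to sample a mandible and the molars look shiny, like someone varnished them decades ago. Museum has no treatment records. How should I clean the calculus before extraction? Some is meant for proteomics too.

Remove the coating mechanically, and assume it could contain animal glue, which would contaminate both proteins and DNA.

- With the curator's permission, photograph the teeth and use a brief UV lamp inspection to find uncoated deposits.
- Pare off the surface with a sterile blade, then change blades to sample. Keep the scrapings as a control and for FTIR identification.
- If resin remains, test acetone on a detached fragment, or ethanol for shellac. Neither removes animal glue.
- Split the sample now, aiming for 5 to 10 mg each. For DNA, prewash in 0.5 M EDTA for 15 minutes. For proteins, wash briefly and avoid bleach, UV decontamination and proteinase K.

Wear nitrile gloves, run blanks, and treat animal collagen, egg or milk proteins cautiously if the scrapings contain them too.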